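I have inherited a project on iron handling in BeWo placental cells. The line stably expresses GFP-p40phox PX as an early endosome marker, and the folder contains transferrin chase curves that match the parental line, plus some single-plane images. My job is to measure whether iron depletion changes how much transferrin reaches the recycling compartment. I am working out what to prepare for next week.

Before I deplete any iron, I need to know whether this line has the compartment I am supposed to measure. PX binds PI3P and can withhold it from the cell's own proteins, with much the same outcome as blocking Vps34. If the central Rab11a pool is already gone, I could wrongly conclude that iron makes no difference to delivery.

Those matching curves cannot reassure me, because transferrin can leave on schedule without that pool, apparently directly from early endosomes. I could sort for low GFP, but weaker expression can also abolish central accumulation. The evidence is largely descriptive and concerns fibroblasts after about two days of expression, so I have to look at this stable line myself.

I will mix parental and reporter cells on coverslips, and prepare GFP-only and PX R57Q controls. Each gets labelled transferrin for 45 minutes, followed by staining for Rab11a with γ-tubulin, or for Rab5. I need fresh confocal stacks, since single planes could miss a cluster beneath the nucleus.

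For every cell, I will mark a 90-degree wedge facing the centrosome and reaching out half a nuclear diameter, then the region under the nucleus, then everything else. After background subtraction, I will express Rab11a in each region as a fraction of the total. I will also compute 3D Manders coefficients for transferrin with each Rab. Plotting all of these against GFP intensity will tell me whether any reporter cells resemble the controls.

To confirm that the cluster depends on PI3P here, I will give parental cells 3 µM VPS34-IN1 for an hour, verify that EEA1 comes off endosomes, and look for dispersal followed by recovery about 30 minutes after washout.

Meanwhile, I will plan the iron experiment in parental cells, staining endogenous EEA1 after fixation.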